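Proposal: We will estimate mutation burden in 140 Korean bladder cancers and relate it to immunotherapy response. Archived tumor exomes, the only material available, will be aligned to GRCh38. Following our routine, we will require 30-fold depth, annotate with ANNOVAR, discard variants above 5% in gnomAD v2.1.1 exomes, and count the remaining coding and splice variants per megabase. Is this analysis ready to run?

Review: The count includes every variant for which a single lookup returns nothing. Whenever an empty result is handled like a low value, holes in the reference become findings in the sample. The size of the reference is no protection, because sampling precision applies only to entries that exist.

The proposed table has such holes on GRCh38, even at very common coding alleles. Liftover and differences in coverage, indel calling and quality control are probably responsible. Every omitted polymorphism that a patient carries will add to that patient's burden, so scores will run high, and any relation to response may be blurred.

Please revise the filter first. Release choice can change the number of variants removed by tens of percent, with v4.0 exomes taking out around a quarter more than v2.1.1. Annotate normalized calls with current East Asian frequencies, and never fill blanks with zero. Discard a variant if it exceeds 5% in gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Korean panel. The Korean panel alone is insufficient.

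Because a burden can also be underestimated, inspect quality flags and allele numbers for variants that are common only in gnomAD exomes. If Korean normal exomes can be obtained, process them identically to see how much background survives. Present the final scores as tumor-only estimates that still include uncommon inherited variants.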